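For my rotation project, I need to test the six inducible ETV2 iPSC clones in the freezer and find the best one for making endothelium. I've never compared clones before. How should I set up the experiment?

Compare all six side by side using your lab's standard protocol, in three independent runs.

1. Thaw them together, passage two or three times, test for mycoplasma and freeze backups.
2. Seed equal numbers, giving each clone duplicate dox wells (typically 1 µg/mL) and a no-dox well to reveal leakiness. Photograph them before induction, since density affects conversion.
3. At day 3 or 4, measure CD31/CD144 double positives by flow with a viability dye, and count endothelial cells per iPSC seeded.
4. Replate the best two and check for junctional VE-cadherin and acetylated LDL uptake a week later.

Pick the clone with consistently high purity and yield and no differentiation without dox. Confirm its karyotype before banking, and keep the runner-up to repeat key results.

If all six convert poorly, try seeding 100,000 to 300,000 cells/cm² and inducing in plain DMEM/F12, since sparse seeding and insulin can lower purity. Results vary between labs, so run your standard conditions alongside.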